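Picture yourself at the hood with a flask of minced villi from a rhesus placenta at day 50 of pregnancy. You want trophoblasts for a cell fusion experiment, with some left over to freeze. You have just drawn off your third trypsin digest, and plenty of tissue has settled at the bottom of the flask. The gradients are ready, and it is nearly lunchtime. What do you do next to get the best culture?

Young rhesus villi in mild trypsin can release their best trophoblasts late. Most of what you came for is probably still in that flask. Perhaps the enzyme must clear surface material first, although that explanation is untested.

Your instinct is to stop before you reach the stroma. But stopping leaves you with debris and a few cells that stick poorly and freeze poorly. Carry on, and you can get many more cells, with hardly any stroma once they have been through a gradient and attached.

Here is the whole schedule, all at 37 °C. Round one is 0.1% trypsin and round two is 0.2%, each for ten minutes without shaking. Round three is 0.2% for thirty minutes with shaking. Keep those apart from your stock. Now repeat round three five times, letting the tissue settle each time, taking the supernatant and adding serum to 10%. Those five collections are your preparation.

Pellet them, pool them and strain them through gauze and nylon mesh. Spin for twenty minutes on a 30%/65% Percoll step, wash the cells from the interface, and either plate on collagen or freeze in 10% DMSO. Purify and plate the early pool too, so that you can compare.

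Twenty-four hours later, stain for cytokeratin 7, vimentin and nuclei together. Count 100–200 cells per field. Subtract the double-positive cells from the cytokeratin-positive cells, divide by total nuclei and multiply by 100. You are aiming for at least 90%. Why subtract? Roughly half the early cells may have both markers, and we do not know what they are. On cytokeratin alone, both pools would look splendid.

Finally, the evidence for starting at exactly round four is slim. With a different trypsin lot, schedule, species or gestational age, test every round for purity, yield, attachment and survival after thawing. Stop when the yield drops or you actually see more vimentin-only cells.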